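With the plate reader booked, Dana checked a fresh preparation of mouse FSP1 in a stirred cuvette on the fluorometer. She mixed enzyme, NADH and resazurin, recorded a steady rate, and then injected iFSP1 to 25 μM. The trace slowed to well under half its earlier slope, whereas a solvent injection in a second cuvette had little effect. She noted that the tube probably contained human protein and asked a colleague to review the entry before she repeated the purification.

Please keep the preparation, because authentic mouse enzyme can slow this much. The human specificity of iFSP1 describes cells. With purified protein and resazurin, the window is only about fortyfold, and moving to a cuvette does not make a high dose selective. Titrate verified human and mouse FSP1 on this fluorometer, using fresh cuvettes and identical substrate concentrations. Then retest your tube at the geometric mean of their IC50 values, probably near 2 μM, where mouse should keep most activity and human should lose most. That dose is provisional, so set your limits from those curves.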